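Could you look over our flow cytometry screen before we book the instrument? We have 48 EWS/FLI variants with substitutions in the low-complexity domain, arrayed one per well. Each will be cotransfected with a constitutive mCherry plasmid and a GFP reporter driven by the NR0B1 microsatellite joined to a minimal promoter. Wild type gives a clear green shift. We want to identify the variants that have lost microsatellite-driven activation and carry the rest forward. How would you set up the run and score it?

Add a second GFP reporter driven by the native NR0B1 promoter, and put all 48 variants through both before discarding any. An EWS-domain mutant may barely move an isolated repeat while equaling wild type on that repeat in its natural surroundings. Counting fluorescent cells cannot recover activity that the promoter design fails to elicit, and a good wild-type shift does not rule out the problem.

1. Place roughly 1.6 kb of NR0B1 promoter, spanning the repeat and transcription start site, in a promoterless GFP backbone. Match the repeat allele to your existing construct. Build repeat-deleted copies of both as an extra safeguard.

2. Give each reporter its own replicate wells for every variant, wild type, empty expression vector and an EWS-domain deletion. Confirm similar fusion protein levels, since mCherry only tracks transfection.

3. Apply the same mCherry gate throughout and take each well's background-corrected GFP/mCherry ratio. Divide by the empty-vector ratio for that reporter to get F, then compute (F_variant − 1)/(F_wild-type − 1).

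4. Define inactivity on each reporter from the scatter of the deletion replicates, and keep the two scores apart. Activity on both means active, activity on just one means context-dependent, and activity on neither means inactive in these assays. Describe a signal as microsatellite-driven only if the repeat-deleted copy is induced less.

5. Take examples from all three groups into Ewing sarcoma cells, knock down the endogenous fusion, and express the variant. Use RNA sequencing to assess how many targets recover, how far and in which direction. Benchmark against wild type, which will not restore everything either. Full native-reporter activity can accompany only partial rescue, and colony formation must be tested separately.

Support for this behavior is limited to one mutant at one promoter, so I cannot predict how many variants will show it. Plotting your two scores against each other will tell you.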